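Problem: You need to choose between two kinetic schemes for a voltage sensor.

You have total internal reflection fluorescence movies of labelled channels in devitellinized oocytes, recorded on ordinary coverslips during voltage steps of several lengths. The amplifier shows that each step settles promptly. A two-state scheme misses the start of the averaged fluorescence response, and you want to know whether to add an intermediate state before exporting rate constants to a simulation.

Put a cushion of high-molecular-weight polyethylenimine (PEI) under the oocyte and collect new traces before adding any state. Where membrane lies tight against glass, it charges through a large resistance that the amplifier's voltage reading does not reveal. Short pulses never reach their target there, and the lag can masquerade as an intermediate.

The cure is a conducting, saline-filled space that fits inside the evanescent field of about 100 nm. Blocking with albumin addresses adhesion but barely widens that space. PEI provides the spacing, so do not rule it out because it is cationic.

1. If trained, and wearing protective equipment at a fume hood, clean coverslips with piranha solution. Add three parts 30% hydrogen peroxide slowly to seven parts concentrated sulfuric acid. Never cap it or allow organics near it.
2. Rinse with plenty of water and store the slips immersed.
3. When ready to record, blow one dry with nitrogen and seat a cured silicone well on it.
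4. Dissolve PEI of molecular weight about 750,000 to roughly 8.6 mg/mL in saline (96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂, 20 mM HEPES, about pH 7.4). Leave it in the well for 30 minutes.
5. Exchange thoroughly with plain saline and keep the well filled.
6. Shrink an oocyte in hypertonic medium, remove its vitelline membrane and lay it in the well.
7. Time the underside voltage with di-8-ANEPPS on treated and untreated slips. Unless charging on PEI is severalfold faster than the quickest transition in your scheme, adjust the coating or decrease the contact area.
8. Verify that single channels are still visible and average to the ensemble response.

Now refit both schemes. Support for this coating comes mainly from long steps and does not extend to submillisecond control, so confirm any fast intermediate with cut-open voltage-clamp fluorimetry before simulating it.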